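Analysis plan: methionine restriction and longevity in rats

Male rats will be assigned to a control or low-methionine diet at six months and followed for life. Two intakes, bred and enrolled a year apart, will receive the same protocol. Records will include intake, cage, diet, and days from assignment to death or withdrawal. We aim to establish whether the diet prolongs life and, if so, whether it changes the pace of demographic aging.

Cox hazard ratios and survival curves will be primary. Each intake will get its own Gompertz fit, h(t) = a·exp(bt), with diet affecting both parameters. Diet effects on b, and then on log(a), will be compared between intakes by dividing their difference by the square root of their summed squared standard errors.

We will claim slower aging only if both intakes show slope reductions of similar magnitude. Neither matching hazard ratios nor overwhelming significance in one intake will suffice. Single-intake intervals exclude variation between cohorts, which limited mouse evidence suggests can sharply redistribute a benefit between the parameters.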